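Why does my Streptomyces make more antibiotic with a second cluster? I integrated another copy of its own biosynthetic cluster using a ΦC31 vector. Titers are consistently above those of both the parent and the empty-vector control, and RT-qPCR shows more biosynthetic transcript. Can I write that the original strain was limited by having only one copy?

Data like yours arise from two changes made in one conjugation. The cell gains a copy, and that copy usually lands in the chromosome's core, whereas native clusters often lie in the arms. Either change could raise transcripts and titer, and an empty vector cannot tell them apart.

To separate them, delete the native cluster, ideally including every gene on your construct. Show that production is lost, and integrate the construct into that mutant. Make sure its sequence matches the parent's and that it is present once, at the intended site. Then grow several independent clones of every type together.

Subtract the empty-vector titer from the new strain's titer to get the effect of relocation. Subtract the new strain's titer from the two-copy titer to get the benefit of also keeping the native copy. A gain confined to the second difference supports dosage.

One moved copy may equal two, or merely restore parental output. Evidence is sparse and varies between labs, so test your own background. Meanwhile, write that copy number, chromosomal context or both could explain the increase.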